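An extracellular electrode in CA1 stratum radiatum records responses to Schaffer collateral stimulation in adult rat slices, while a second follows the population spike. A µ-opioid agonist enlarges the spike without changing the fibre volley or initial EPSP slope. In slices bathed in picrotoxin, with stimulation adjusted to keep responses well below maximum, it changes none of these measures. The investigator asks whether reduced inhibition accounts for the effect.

Write the AMPA response as R = A × u, where A is its unblocked size and u is the fraction escaping polyamine block. Relieving block can multiply R by at most 1/u. Whole-cell dialysis pushes u towards one, erasing that margin, which is why pipettes need 100 µM spermine.

These electrodes are extracellular, so u keeps its native value and washout hides nothing. The usual reading therefore stands: enhancement abolished by picrotoxin indicates disinhibition. Laboratories differ over direct opioid enhancement, so repeat this comparison for each new agonist.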